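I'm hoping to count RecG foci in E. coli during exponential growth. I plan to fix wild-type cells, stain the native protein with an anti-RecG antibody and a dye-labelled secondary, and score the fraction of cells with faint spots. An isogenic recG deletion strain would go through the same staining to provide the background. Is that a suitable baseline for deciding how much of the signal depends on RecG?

Yes, the deletion strain is the right baseline. A different one is needed when cells express a fluorescent protein. In live, growing E. coli, Venus made by itself from the recG promoter gives fork-like spots in about 30% of cells, although this varies between labs and anyone imaging such a fusion should check a Venus-only strain. You are staining native RecG, so your cells contain no fluorescent protein to create those spots. Your background comes from autofluorescence and nonspecific antibody binding, and the deletion strain captures both.

1. Grow, fix, permeabilize and stain the two strains side by side, using the same antibody dilutions.
2. Image them with identical settings and apply one spot criterion throughout.
3. Score coded samples from at least three independent cultures of each strain.
4. In each experiment, subtract the percentage of deletion cells with spots from the wild-type percentage.

Go ahead as planned, and report an excess larger than replicate variation as RecG-dependent staining.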